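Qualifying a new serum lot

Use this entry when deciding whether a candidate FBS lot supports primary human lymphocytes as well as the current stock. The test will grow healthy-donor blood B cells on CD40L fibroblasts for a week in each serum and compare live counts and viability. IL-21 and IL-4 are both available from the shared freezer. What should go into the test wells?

A day 7 count is the net result of division and death, and the cytokines shape it along with the serum. When human blood B cells grow on CD40L feeders with IL-21, IL-4 depresses viability and yield. Adding both cytokines to give a serum its best chance therefore understates what it can support.

1. Prepare matched complete RPMI media with 10% of either lot, so that only the serum differs.
2. Seed replicate wells of a 96-well plate with about 4,000 feeders a day ahead. Keep the clone and density constant, since feeder number itself affects yield.
3. Add 1,000 CD19+ cells from the same donor and 10 ng/mL IL-21 to every well. Add no IL-4, because even 1 ng/mL costs viability and this test does not need IgE.
4. Renew half the medium on days 3 and 5, using the matching serum and fresh IL-21 to sustain growth.
5. Count live and dead B cells on day 7. Accept the candidate if it matches the current lot on both yield and viability in these IL-4-free wells.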